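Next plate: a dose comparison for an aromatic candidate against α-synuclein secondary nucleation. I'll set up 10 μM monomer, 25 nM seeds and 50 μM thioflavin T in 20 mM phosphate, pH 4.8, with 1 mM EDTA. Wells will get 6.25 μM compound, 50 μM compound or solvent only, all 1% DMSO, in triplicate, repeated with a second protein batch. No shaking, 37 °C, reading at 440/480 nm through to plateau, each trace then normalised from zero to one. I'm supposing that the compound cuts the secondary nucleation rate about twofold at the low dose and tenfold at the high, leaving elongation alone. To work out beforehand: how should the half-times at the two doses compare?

The half-time at 50 μM should be roughly twice that at 6.25 μM. To a first approximation the ratio is 2.2, with the low and high doses at about 1.4 and 3.2 times the solvent control.

With only 0.25% seed, at pH 4.8 and without shaking, fibril mass grows mainly through secondary nucleation coupled to elongation. The exponential growth rate scales as the square root of the product of those two rates, and the half-time varies roughly inversely with it. With elongation unchanged, the delays are √2 and √10, and their ratio is √5. Elongation of the original seeds counts for more as nucleation slows, so the observed ratio may be a little smaller.

An aromatic compound could dim thioflavin T by absorption, quenching or competition, especially at 50 μM. But a roughly constant fractional loss of signal cancels when each trace is normalised to its own plateau, leaving the half-time where it was. I'll compare times to 0.5 and run long enough for the high dose to level off, allowing about four times the control run.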